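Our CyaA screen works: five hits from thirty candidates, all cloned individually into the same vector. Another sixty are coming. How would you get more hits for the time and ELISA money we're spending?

I'd keep the assay and spend fewer wells on each construct. Five from thirty is a healthy rate, and would give about ten more hits if the next batch is similar.

1. Screen in wild type only, using two independent infections with one ELISA well each, at one time point and dilution. With standards and controls, sixty constructs fit on two plates. Your existing hits will show which dilution keeps the weakest detectable.
2. Retest anything about threefold above CyaA alone, and only then add the secretion mutant and full replication. Freeze spare lysate so that off-scale samples need no new infection.
3. If this is a type IV system, retest negatives with CyaA on the other end. Signals are usually C-terminal, but some substrates are delivered well only with CyaA there, so a negative in one orientation is inconclusive even with good expression. The extra yield is uncertain, so try your 25 negatives, about one plate, before making both versions of all sixty.
4. Rank candidates by similarity to known effectors, eukaryotic-like domains, coregulation with the secretion system and proximity to your hits. Run the best first, but keep some outsiders, since ranking favours familiar types.
5. Clone and infect in 96-well format, and price synthesis directly into your vector against your own time.
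6. Blot only the promising negatives, including those from the first thirty. Rescuing a poorly expressed fusion can be a cheap extra hit.

I wouldn't pool. At your hit rate, pools of three save only about a quarter of the tests after retesting, and dilute weak signals. If hundreds more are coming, consider a beta-lactamase or split luciferase reporter, validated on your five hits. For sixty, switching is unlikely to repay the setup.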